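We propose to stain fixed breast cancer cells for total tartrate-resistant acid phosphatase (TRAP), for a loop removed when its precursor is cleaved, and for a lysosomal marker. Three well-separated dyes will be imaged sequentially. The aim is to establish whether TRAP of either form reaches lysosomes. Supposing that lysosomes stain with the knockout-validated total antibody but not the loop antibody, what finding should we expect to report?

Bleed-through from the marker is the obvious concern, but sequential imaging of well-separated dyes deals with it.

I paused longer over one probe binding where another does not. An obstructed site can make a plentiful molecule seem scarce, as when an antibody underreads the lipid carrier ApoE on blots, possibly because attached sugars cover its site. TRAP's loop can probably be concealed in vesicles too, letting precursor pass for cleaved enzyme.

To mislead you, however, that would need a conclusion that depends on which form is present, and your aim counts either. A lysosome holding concealed precursor contains TRAP just as surely as one holding cleaved enzyme. Go ahead without additional controls. Measure overlap between the total stain and the marker in three dimensions, and if you see the pattern described, report that TRAP reaches lysosomes, with its form unassigned.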